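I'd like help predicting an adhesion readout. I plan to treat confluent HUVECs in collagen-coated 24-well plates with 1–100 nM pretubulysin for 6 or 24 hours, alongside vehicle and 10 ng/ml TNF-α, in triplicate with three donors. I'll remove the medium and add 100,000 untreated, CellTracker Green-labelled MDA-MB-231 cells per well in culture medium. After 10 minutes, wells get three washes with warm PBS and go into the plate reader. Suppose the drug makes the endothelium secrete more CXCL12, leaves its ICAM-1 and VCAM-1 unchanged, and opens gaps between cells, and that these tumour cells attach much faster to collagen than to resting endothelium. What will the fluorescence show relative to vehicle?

Consider first an endothelial cell. Over 6 or 24 hours, an effective dose of pretubulysin depolymerizes its microtubules, and the cell contracts and pulls away from its neighbours, uncovering the collagen. When the medium is removed, free drug and accumulated CXCL12 go with it. Could the gaps close before they are sampled? That would require loss of intracellular drug, microtubule regrowth and respreading, which are unlikely to get far in ten minutes. The monolayer is therefore still in its treated state during the assay.

A tumour cell, meanwhile, sinks at roughly a few tenths of a millimetre per minute through one to three millimetres of medium. Many cells arrive with only a few minutes left to attach, so the assay favours the fastest interaction. In a vehicle well, the cell meets resting endothelium, binds weakly and is usually washed off. In a treated well, it may touch collagen, engage its β1 integrins and hold. It encounters little residual drug or freshly secreted CXCL12, and no extra ICAM-1 or VCAM-1.

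The washes could strip retracted endothelial cells along with tumour cells sitting on them. However, the endothelium is unlabelled, and tumour cells anchored to collagen should remain. Reversing the result would require loss of those firmly attached cells too, which is unlikely with gentle, warm washes, although the highest dose at 24 hours may be more variable.

Fluorescence should therefore be higher than with vehicle, increasing with dose as gaps open and possibly levelling off, with little change at doses too low to open them. The increase will mainly reflect attachment to exposed collagen, so it would not demonstrate stickier endothelial cells or a CXCL12 effect. TNF-α will probably also raise the signal, through endothelial activation. Imaging the wells with a junctional stain should show the extra green cells in the drug-induced gaps.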